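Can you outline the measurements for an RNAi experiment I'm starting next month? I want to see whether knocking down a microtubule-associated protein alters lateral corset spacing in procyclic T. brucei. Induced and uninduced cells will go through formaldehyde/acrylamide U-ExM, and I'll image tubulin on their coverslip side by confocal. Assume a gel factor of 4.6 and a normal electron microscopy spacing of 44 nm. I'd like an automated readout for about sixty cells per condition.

Most people would first multiply 44 by 4.6 and have the software look for a peak close to 202 nm. That search can miss the real period even in your controls. In this preparation, the corset spacing is about a quarter wider than predicted, which puts yours somewhere near 250 nm. Cell length and axoneme diameter follow the gel, so they will look reassuring regardless. Comparing induced cells with the calculated value could also make ordinary spacing look like an RNAi phenotype.

Here is the plan.

1. Measure the expansion factor of every gel.
2. Collect stacks with 100 nm z-steps. Pixels of 50–100 nm are the usual starting range, and I would choose 50 nm.
3. For each condition, select about ten patches lying parallel to the image plane and make average projections.
4. Take their Fourier transforms and view the spectra in full. Pick the strongest band of periodic signal wherever it falls. Give this step the most care, since it determines what the automated run can find.
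5. Convert frequency to spacing by taking the reciprocal. For example, 4 cycles per micrometre would mean 250 nm.
6. Make one inverse transform of the selected band and another of its complement. Most of the microtubule pattern should appear in the first and be missing from the second.
7. Set a search window that comfortably includes the bands from both conditions, and run all the cells through it.

The excess probably arises because structures of different composition expand differently, though the EM value could be low or the corset could spread on the glass. These steps give the expanded spacing in any of those cases. Turning it into a native distance would require an independent reference for the corset.

For your figure, plot induced against uninduced cells processed side by side, label the axis in expanded nanometres and state each gel's factor.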